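A solute binding protein usually melts at a higher temperature once its ligand is added. Sometimes nothing shifts, probably because ligand from the producing cells already occupies the site. Repeated dialysis can uncover the response.

AlphaFold 3, asked to model a receptor alone, can fill the partner-binding cavity with the receptor's own tail, probably propping it open. In each case, a supposedly empty condition may contain a substitute for what was omitted.

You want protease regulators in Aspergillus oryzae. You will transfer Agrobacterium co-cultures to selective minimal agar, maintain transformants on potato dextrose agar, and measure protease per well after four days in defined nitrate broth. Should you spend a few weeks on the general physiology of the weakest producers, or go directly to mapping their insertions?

Notice that the selection plate is presumed empty of supplements although it is full of cells. Wherever a substitute source exists, omitting something understates its importance. The match is one of logic only:

| Case | Omitted | Suspected source | Misreading |
|---|---|---|---|
| Protein | Ligand | Host cells | It cannot bind |
| Model | Partner | Own tail | It opens unaided |
| Fungus | Nutrient | Bacteria, untransformed hyphae | It feeds itself, so low protease is specific |

Choose physiology. In Fusarium, minimal selection can let through mutants that scarcely grow on that medium alone, and growth-dependent screens concentrate them. To learn whether Aspergillus behaves likewise, make bacteria-free, single-spore isolates on rich medium. Grow equal numbers of washed spores apart for a week on rich, minimal and assay media, including the parent. Test those needing rich medium with nutrient pools, and with ammonium replacing nitrate, before calling any a regulator mutant.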